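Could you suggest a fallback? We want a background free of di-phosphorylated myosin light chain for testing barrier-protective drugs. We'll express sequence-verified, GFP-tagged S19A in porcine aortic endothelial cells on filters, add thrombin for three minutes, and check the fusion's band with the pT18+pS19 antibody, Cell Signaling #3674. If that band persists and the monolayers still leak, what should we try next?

Most people would blame the band on endogenous light chain, but your GFP fusion runs well above that. My concern is that you're relying on a specificity established in different material. Such claims can fail when something appears that the original tests never included. The worm promoter glt-3, supposedly confined to the excretory cell, is also active elsewhere in embryos, so effects could be assigned to the wrong cell.

Your mutant can still be phosphorylated at T18, and signal from that form would be assigned to di-phosphorylation. You would conclude that the mutation had failed.

In fact, #3674 detects singly phosphorylated S19A on blots, probably by binding mainly pT18. Expect bands from wild type and S19A, but not T18A or T18A/S19A. Don't let immunofluorescence arbitrate, because there, as in native lysates, the antibody can look di-phospho-specific. Confirm that your band carries one phosphate on a 10% gel with 30 μM Phos-tag and 60 μM MnCl2, beside GFP-tagged wild type. Then switch to T18A/S19A, since either single mutant can still support barrier disruption.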